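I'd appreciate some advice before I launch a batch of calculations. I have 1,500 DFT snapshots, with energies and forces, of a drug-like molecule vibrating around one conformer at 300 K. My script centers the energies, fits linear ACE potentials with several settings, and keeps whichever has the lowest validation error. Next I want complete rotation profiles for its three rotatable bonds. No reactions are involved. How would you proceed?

Refit with the one-body terms fixed to isolated-atom energies. Compute each element alone, in its ground spin state, with your DFT settings. Subtract the sum over all atoms from each snapshot's energy, then fit energies and forces without centering or an intercept.

Centering tells ACE that pulling the molecule into atoms costs nothing, which can make an unsampled barrier slope downhill even when every bond survives. Keep the refit even if validation errors rise a little. Support for this comes from few cases, so check one complete rotation against DFT first.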